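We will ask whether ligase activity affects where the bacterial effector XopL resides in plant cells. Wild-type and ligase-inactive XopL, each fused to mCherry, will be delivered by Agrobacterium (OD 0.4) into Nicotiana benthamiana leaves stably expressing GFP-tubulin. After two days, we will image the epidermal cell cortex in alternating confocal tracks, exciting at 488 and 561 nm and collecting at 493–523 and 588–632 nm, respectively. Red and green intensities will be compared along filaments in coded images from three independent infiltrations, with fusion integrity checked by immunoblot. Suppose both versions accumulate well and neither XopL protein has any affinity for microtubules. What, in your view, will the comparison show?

With no affinity in either XopL protein, a red filament pattern would have to come from the tag or the imaging. The tag could in principle contribute, since some fluorescent proteins oligomerise or aggregate when strongly expressed. But mCherry is monomeric, has no recognised tendency to bind microtubules, and is routinely used as a soluble marker in these leaves. It would need to bind well enough to stand out above a plentiful free pool, which is unlikely. Any aggregates would look like puncta.

Leakage of GFP into the red channel would be more deceptive, because it would copy the filaments exactly. GFP does have a faint emission tail in your red window, but you collect that window under 561 nm illumination, which barely excites it. With alternating tracks and well-expressed mCherry, the leak should be negligible. An uninfiltrated GFP-tubulin area imaged at the same settings would confirm this.

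Cell geometry could contribute a little. The vacuole presses the cytoplasm into a thin layer, so both signals can brighten and fade together as the cortex passes through focus. This can give a modest positive correlation, but it is broad and would not produce narrow red peaks at individual microtubules. Comparing each filament with the cytoplasm immediately beside it separates the two.

I expect both fusions to give diffuse or patchy cortical red fluorescence, perhaps with cytoplasmic strands, against sharp green filaments. Profiles across microtubules will show green peaks without consistent red ones, and the ratio of red on a filament to red beside it should be close to one for both proteins. The comparison should correctly show no microtubule enrichment and no dependence of that enrichment on ligase activity.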